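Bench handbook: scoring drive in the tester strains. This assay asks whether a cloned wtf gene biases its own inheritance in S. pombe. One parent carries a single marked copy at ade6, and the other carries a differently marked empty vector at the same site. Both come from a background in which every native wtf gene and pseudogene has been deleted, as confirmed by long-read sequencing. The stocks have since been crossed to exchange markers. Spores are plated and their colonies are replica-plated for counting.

Checking only the insert and markers normally risks missing a paralog that gene conversion has turned into a suppressor during an earlier cross. That is why close paralogs are usually sequenced in both parents. These testers have none, so proceed as usual.

1. Verify the insert and markers, because the counts depend on correct genotypes.
2. Mate the parents alongside a cross of the two empty vectors, which reveals marker bias.
3. Divide insert-bearing colonies by all colonies scored. A reproducible excess over 50%, absent from the control, indicates drive.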